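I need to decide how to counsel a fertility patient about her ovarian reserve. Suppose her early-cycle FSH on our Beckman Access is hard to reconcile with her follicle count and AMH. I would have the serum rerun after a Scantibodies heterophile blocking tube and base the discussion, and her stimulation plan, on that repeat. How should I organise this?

An FSH result is calculated from light generated in an antibody reaction, and a blocking tube adds further antibodies to that reaction. It can introduce error. On the related DxI 800, these tubes falsely elevate LH in about a quarter of children's sera with suspect values, occasionally tenfold to fortyfold, perhaps through mouse antibodies interacting with anti-mouse particles. Roche Cobas e601 readings stay nearly unchanged. If that carries over to adult FSH on Access, your repeat could wrongly suggest poor reserve.

First send untreated serum to a platform of different design. If you also block, obtain four readings: treated and untreated on each platform. Allow for their customary offset. A drop into agreement supports successful blocking, whereas a rise well beyond the other platform must not be reported as corrected. Refer persistent untreated disagreement to Beckman, asking about alkaline phosphatase label interference too.

Before relying on these tubes, compare 12 to 15 low-FSH sera, some unsuspicious, after an hour in blocking and plain tubes. Any repeatable blocker-only doubling disqualifies blocked corrections.

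Counsel her using the independently confirmed FSH, her AMH and her follicle count.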